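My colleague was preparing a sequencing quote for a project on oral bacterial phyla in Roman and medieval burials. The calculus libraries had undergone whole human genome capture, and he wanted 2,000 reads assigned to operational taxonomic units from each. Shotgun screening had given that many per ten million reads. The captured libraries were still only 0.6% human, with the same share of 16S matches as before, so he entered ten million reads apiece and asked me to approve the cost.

I advised budgeting twenty million reads apiece. Whole human genome capture can halve the fraction of apparent 16S reads that get assigned, and neither low human content nor a steady 16S share rules this out. His order could therefore deliver only 2,000 × 0.5 = 1,000 assigned reads per library. The project remains reasonable, since phylum proportions tend to survive the loss. Because the halving is only a provisional figure, I asked him to compare assignment rates in several libraries before and after capture, and to check duplication before buying more depth.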